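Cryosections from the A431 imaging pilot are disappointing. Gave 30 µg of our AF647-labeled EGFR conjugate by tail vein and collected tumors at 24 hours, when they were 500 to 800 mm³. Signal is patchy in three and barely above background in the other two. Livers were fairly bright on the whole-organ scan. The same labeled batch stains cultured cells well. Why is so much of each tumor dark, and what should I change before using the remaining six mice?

Most likely you gave too little antibody for such large, EGFR-rich tumors. At roughly 1.5 mg/kg, it gets trapped around vessels, and A431 tumors this size often have necrotic, poorly perfused regions. Liver uptake may further reduce supply through overlabeling, aggregation or binding to mouse EGFR. The two dimmest could also reflect partly missed injections.

First, stain adjacent sections with H&E and for CD31 and EGFR. Perivascular cuffs indicate underdosing, while dark necrotic areas implicate tumor size. Apply your conjugate directly to one section too, since staining of previously dark areas confirms a delivery problem.

For the remaining mice:

- Use tumors at 150 to 300 mm³ if possible. If they're already larger, dose soon and sample the viable rim.
- Check SEC and labeling, aiming for one to two dyes per antibody. Overlabeled material can stain cells well yet clear rapidly.
- Mix the 30 µg with about 150 µg of unlabeled antibody to improve penetration, and collect at 24 hours again.
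- Measure plasma fluorescence at five minutes and at harvest to distinguish missed injections from fast clearance.
- Inject Hoechst 33342 at 15 mg/kg intravenously a few minutes before euthanasia to mark perfusion.

Try two mice first. If cuffs persist, raise the unlabeled antibody to about 500 µg for the other four.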